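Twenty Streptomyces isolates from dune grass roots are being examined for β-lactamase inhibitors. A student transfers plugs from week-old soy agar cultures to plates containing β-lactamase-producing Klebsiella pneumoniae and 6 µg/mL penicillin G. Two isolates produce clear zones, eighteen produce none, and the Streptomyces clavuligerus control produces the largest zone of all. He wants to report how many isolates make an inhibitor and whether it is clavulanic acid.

Question 1: Does the control justify calling eighteen isolates negative?

Answer: It does not, because it shows only that the plates respond to plentiful clavulanic acid. A weaker producer can be missed at 6 µg/mL yet be obvious at 60. The likely explanation is that partly inhibited β-lactamase can dispose of a little penicillin but cannot protect the cells from ten times as much.

Question 2: What should he do before counting producers?

Answer: Above all, he should compare all twenty isolates at 0, 6 and 60 µg/mL. First, he regrows them on soy agar and cuts plugs on days 7–8, sampling earlier and later if possible because activity can be transient. Next, he prepares matched seeded plates with 0, 10 or 100 µL of 60 mg/mL penicillin G in 100 mL of agar. He adds the test plugs, sterile plugs and, if he has one, a weak producer. After incubation, he verifies that the lawns are confluent and the sterile plugs inactive. The upper dose is a starting point based on little evidence, so if it thins the lawn he titrates to the highest level giving uniform growth.

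Question 3: How should he interpret and confirm what he sees?

Answer: Zones that need penicillin and occur at both doses identify candidates. Zones restricted to 60 suggest a less potent or less abundant inhibitor. Zones without penicillin show an antibiotic, which could hide an inhibitor. Isolates with no zones are reported as "not detected," together with medium, age and doses.

He then extracts candidates with methanol, as ethyl acetate can leave polar inhibitors behind, and tests whether the extracts block nitrocefin hydrolysis by cell-free Klebsiella extract, alongside a solvent control. Finally, he looks for clavulanic acid by HPLC of imidazole-derivatized aqueous extracts, because strains that make none can still give zones, even at 6 µg/mL.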